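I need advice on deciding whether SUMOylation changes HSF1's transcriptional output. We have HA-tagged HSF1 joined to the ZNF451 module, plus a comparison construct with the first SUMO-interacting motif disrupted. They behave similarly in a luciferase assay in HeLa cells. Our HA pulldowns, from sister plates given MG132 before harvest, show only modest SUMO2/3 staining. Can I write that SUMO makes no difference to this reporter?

That conclusion has to wait, because your comparison construct may still drive enough modification to affect transcription. Disrupt both SUMO-interacting motifs and repeat the reporter assay. Redo the pulldowns without MG132, which can weaken module-driven modification, probably by depleting free SUMO2/3, so your blots may understate what the reporter cells contained. Compare luciferase only after confirming that SUMO2/3 signal divided by HA signal is high for the intact fusion and near background for the double mutant. Experience with MG132 is mixed across labs, so include one treated plate to check its effect.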